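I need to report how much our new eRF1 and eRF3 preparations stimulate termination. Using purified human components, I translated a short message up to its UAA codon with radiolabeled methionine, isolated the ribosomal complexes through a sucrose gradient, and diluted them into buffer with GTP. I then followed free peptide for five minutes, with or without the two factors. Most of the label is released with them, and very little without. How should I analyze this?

Your factor-free curve is a suitable background, and you can read the difference as factor-dependent release.

An omission control can mislead when a complete translation mixture runs for hours and the readout is enzyme activity. There, mismatched aminoacyl-tRNAs apparently decode the stop and yield longer, active protein. That behavior varies among labs, so check product sizes if you ever move to that format. Your gradient, however, removed the free tRNAs and elongation factors needed to continue, and you are counting released peptide directly.

Go ahead with the standard kinetics. At each time, divide free peptide counts by total peptide counts and subtract the time-zero fraction. Fit the reaction containing factors to F(t) = A × (1 − exp(−kt)), where A is the releasable fraction and k is the observed rate constant. Estimate the background constant from the control's initial slope divided by A.

Report both constants and their ratio, with uncertainty from independent reactions. If the background slope is indistinguishable from zero, give the stimulation as a lower bound.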